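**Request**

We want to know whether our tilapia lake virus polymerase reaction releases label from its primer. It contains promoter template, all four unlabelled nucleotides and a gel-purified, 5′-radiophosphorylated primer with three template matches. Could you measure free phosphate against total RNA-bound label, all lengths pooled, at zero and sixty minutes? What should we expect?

**Reply**

Gel purification removes the usual worry, leftover radioactive ATP from labelling.

Your primer does share the active site with a possible rival, and a poorly fitting occupant can lose such contests. This enzyme holds template base 2 at the incoming nucleotide site. A primer pairing past it extends weakly without CTP and undetectably with it, probably because CTP takes that site.

That may well happen here, but you are pooling all RNA lengths. A primer counts as RNA whether it extends or not, so your measurement still answers your question.

Send the reactions as planned, and we'll separate phosphate from RNA by thin-layer chromatography. Expect a constant RNA-bound fraction if the label is stable, and rising free phosphate if it is being removed.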